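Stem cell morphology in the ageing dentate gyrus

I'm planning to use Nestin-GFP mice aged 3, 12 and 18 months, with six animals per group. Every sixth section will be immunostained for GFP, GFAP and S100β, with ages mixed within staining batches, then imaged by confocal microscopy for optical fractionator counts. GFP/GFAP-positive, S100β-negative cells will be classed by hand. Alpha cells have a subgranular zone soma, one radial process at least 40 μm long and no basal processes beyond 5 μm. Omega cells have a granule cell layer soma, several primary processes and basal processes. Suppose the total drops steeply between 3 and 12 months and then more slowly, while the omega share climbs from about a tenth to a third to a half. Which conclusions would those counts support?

A stem cell in this experiment remains in its niche until fixation. Assuming prompt perfusion, it has only minutes in which to respond to handling, far too little time to move its soma into the granule cell layer or grow several primary processes. The recorded shapes should therefore reflect the living tissue, and mixed staining batches spread later processing effects across ages.

Classification by hand could misplace borderline cells. However, the classes differ in soma position, process number and basal branching, with explicit length criteria. Turning a true share of one tenth into one half would require mislabelling more than four in ten of the other cells, specifically in old animals. Disagreement over intermediate or truncated cells might plausibly shift the share by a few points, but is very unlikely to create this trend.

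Marker identity is another consideration, because ageing astrocytes can express nestin and might resemble omega cells. Excluding S100β-positive cells removes most mature astrocytes, so contamination on the required scale is unlikely, although the markers alone do not establish that a cell can still produce neurons.

The counts would support an age-related loss of marker-defined stem cells that is steep early and slower later, together with a shift in the surviving pool from alpha towards the more branched omega morphology. Alpha cells are thus depleted faster than the pool as a whole. Losses should be compared per month, since the intervals are nine and six months, and absolute omega numbers should be reported: they rise between 3 and 18 months only if the total falls less than fivefold. The pattern is consistent with alpha cells becoming omega cells, or with omega cells persisting longer, but distinguishing these requires lineage tracing. Attributing the slower decline to deeper quiescence would require a division marker such as EdU or Ki67.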